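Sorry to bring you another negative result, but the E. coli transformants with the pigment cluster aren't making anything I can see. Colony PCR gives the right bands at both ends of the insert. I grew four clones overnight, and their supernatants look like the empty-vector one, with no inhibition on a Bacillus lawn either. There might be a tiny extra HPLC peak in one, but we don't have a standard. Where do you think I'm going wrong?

You may not be doing anything wrong. My best bet is that the cluster is there but barely expressed, since native promoters often work poorly in E. coli and one overnight culture is often too short for pigment. First, spin down the cultures and compare the pellets with the empty-vector one, because many pigments stay in the cells, where supernatant tests would miss them.

Next, check what drives the cluster. An inducible promoter needs its inducer, and T7 needs a host such as BL21(DE3) rather than a cloning strain. Grow all four clones and the empty vector with selection and good aeration, induce if appropriate at an OD600 of about 0.5 (0.1 mM IPTG for lac-based systems), and continue at 20 and 30 degrees, sampling at 24, 48 and 72 hours. Leave some streaked plates on the bench too, as faint color shows well in colonies.

The second possibility is a damaged insert. PCR at both ends says nothing about internal deletions or mutations, and burdensome clusters select for them. Send plasmids for whole-plasmid sequencing now, including the clone with the extra peak.

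Third, E. coli may lack something the pathway needs. Check the annotation for a precursor supply or activator encoded elsewhere, and for carrier proteins, which usually need a phosphopantetheinyl transferase such as Sfp.

That small peak is worth following without a standard. Extract pellets with methanol and supernatants with ethyl acetate, concentrate about tenfold or more, and compare with identically treated controls by diode-array HPLC or LC-MS. A peak that grows with time or induction, absorbs visible light and is absent from the control is a good lead. An extract of the original producer makes a useful reference. I'd give the Bacillus result little weight until you've tested concentrated extracts alongside a solvent control.

If the sequence is intact and nothing appears, put the cluster behind a known inducible promoter, or move it to a host closer to its source.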